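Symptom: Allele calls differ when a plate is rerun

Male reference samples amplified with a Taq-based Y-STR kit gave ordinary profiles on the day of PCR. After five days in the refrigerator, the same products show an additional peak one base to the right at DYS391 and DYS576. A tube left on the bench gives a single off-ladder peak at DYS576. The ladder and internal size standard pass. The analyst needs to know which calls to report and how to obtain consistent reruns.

The likely cause is polymerase still working in the stored reaction. A normal allele, N, already carries one untemplated A, and Taq can attach a second base to give N+1. At sensitive loci, expect a peak about a fifth to a third as tall as N after five days at 4°C. At room temperature, N may vanish within one to four days, leaving a convincing false microvariant.

1. Overlay each rerun on its same-day trace, including loci with single peaks. Report the same-day calls. Where no such trace exists, repeat the PCR.

2. Heat an aliquot in fresh formamide and inject it again. A surviving peak argues against secondary structure. This is only a diagnostic, because it cannot repair lengthened product.

3. Change how plates leave the cycler, which is the main remedy. Run one aliquot promptly and, without waiting, freeze the rest at −20°C, dilute it with three volumes of formamide, or bring it to about 3 mM EDTA. At 1 mM, EDTA leaves magnesium available. Do not assume protection beyond roughly six to ten days.

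4. Resist the usual cure for split peaks. More enzyme and a longer final extension remove N−1, which reflects incomplete tailing, but they feed N+1. Use the minimum that eliminates N−1.

5. If the primer design is available, look at each unlabeled primer's 5′ base. The tendency runs G ≥ A > C > T, but this cannot identify problem loci by itself. Removing an adenylation-promoting tail may help.

6. Verify the remedy with paired stabilized and untreated aliquots over your longest normal delay. Calculate H(N+1)/[H(N) + H(N+1)] from the heights at every locus. For example, 400 RFU at N+1 and 1,200 at N means 25% conversion. Only untreated aliquots should show an increase.

These rates are rough, and the mechanism is inferred rather than confirmed by sequencing. Different primers or master mixes may leave the same loci untouched.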